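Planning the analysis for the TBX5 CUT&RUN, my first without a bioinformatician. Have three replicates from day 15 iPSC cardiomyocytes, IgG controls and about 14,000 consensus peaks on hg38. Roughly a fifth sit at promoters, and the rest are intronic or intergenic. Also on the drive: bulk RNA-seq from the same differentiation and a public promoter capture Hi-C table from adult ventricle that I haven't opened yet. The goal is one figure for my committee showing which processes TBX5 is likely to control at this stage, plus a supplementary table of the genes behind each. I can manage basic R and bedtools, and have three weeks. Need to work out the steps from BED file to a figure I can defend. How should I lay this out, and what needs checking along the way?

I'd assign peaks to expressed genes, then test GO Biological Process enrichment with rGREAT, which corrects for large genes collecting more peaks.

In week one, remove blacklisted and IgG-enriched regions, keep peaks found in at least two replicates, and check for the T-box motif and signal at NPPA and GJA5.

In week two, run the default basal-plus-extension rule on all peaks, then promoter and distal peaks separately. Repeat against public iPSC cardiomyocyte ATAC peaks merged with yours, since any open chromatin here looks cardiac. Because enhancers often skip genes, also run Poly-Enrich with its enhancer plus 5 kb promoter map, lifting peaks to hg19 first. Known links are incomplete, so it keeps unlinked peaks by assigning the nearest gene. Use the adult Hi-C only as support, checking its genome build first.

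In week three, plot about ten nonredundant terms showing fold enrichment, FDR and gene count. Export each term's genes with their peaks and expression, calling those above roughly 1 TPM candidate targets.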